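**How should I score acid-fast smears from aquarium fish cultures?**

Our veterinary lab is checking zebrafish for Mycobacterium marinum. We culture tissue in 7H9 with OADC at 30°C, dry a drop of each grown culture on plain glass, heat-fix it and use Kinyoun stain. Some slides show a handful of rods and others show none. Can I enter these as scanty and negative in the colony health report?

Those scores could label infected fish negative, because much of a heat-fixed broth smear rinses off despite its albumin. Following heat with UV-C makes that same albumin hold the cells.

Remake the smears, air-dry them and heat for 2 hours at 65°C. Before staining, irradiate them face up and uncovered for 10 minutes in a crosslinker at about 3.5 mW/cm². At least 4 hours under a closed biosafety cabinet's germicidal lamp also works. UV can weaken staining, so check your sparse cultures against shielded duplicates before trusting a negative.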